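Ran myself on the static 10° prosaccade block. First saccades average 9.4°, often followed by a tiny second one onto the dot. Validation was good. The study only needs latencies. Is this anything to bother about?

No, that's normal. Saccades to a 10° target typically fall short by about 5 to 10%, and a small corrective saccade finishes the job. Your 9.4° is a 6% undershoot, so there's no need to change the calibration or task.

Take latency from target onset to the start of the first saccade, and make sure your script ignores the correction. A minimum amplitude of about 2° will also keep microsaccades from being counted as the response. If you have a landing criterion, keep it generous, around 3°, so that ordinary undershoots don't cost you trials. With the usual exclusion of blinks and anticipations under about 80 ms, you're ready to run participants.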